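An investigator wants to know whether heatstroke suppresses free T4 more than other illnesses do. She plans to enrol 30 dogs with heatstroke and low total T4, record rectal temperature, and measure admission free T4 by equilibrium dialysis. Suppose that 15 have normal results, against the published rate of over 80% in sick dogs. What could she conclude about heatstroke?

The groups being compared differ in their entry rules as well as in the condition of interest. When an entry rule is linked to the outcome, it produces a difference by itself, and no significance test can separate the two effects. Every heatstroke dog here must have low total T4, while the comparison includes dogs with normal total T4 and, almost invariably, normal free T4. The design thus tends to make heatstroke look unusually suppressive.

She could conclude nothing specific to heatstroke. Her 50% has an exact 95% interval of about 31% to 69%, and sits within the 41% to 97% expected of sick euthyroid dogs with low total T4. That span reflects inconsistent findings whose cause is unidentified, and a change of measurement conditions can shift the figure substantially. Her own laboratory might lie at either end.

She should check by obtaining its results for dogs with other illnesses of similar severity and low total T4, matched for kit, reference interval and storage. Low admission values would not show lasting thyroid failure either. To confirm euthyroidism, she should retest both groups after recovery, two to four weeks after discharge.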